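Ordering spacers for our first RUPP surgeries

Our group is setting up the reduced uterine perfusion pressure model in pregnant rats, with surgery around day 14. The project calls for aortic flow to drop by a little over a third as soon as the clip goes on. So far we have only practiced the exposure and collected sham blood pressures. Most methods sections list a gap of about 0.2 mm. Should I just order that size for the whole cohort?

Accepted answer: For your target, order 0.43 mm (0.017 inch), plus 0.38 and 0.48 mm. Although the familiar size is often associated with a 40% reduction, expect it to shut off around 85% or more of aortic flow when first applied.

The wider figure is an older estimate, so verify it before committing the cohort:

1. In pilot dams, fit a transit-time flow probe below the intended clip, on the aorta between the renal arteries and the iliac bifurcation.
2. Hold anesthetic depth steady, record for ten minutes, apply the clip and record for five more.
3. Work out 100 × (1 − flow after / flow before) for every dam.
4. Go wider if the result exceeds 35–40% and tighter if it falls short. Move a little at a time, because small width changes can shift flow sharply.

Your chosen size applies only to that clip design and size of rat. Afterward, check hindlimb use, live fetuses and blood pressure, since a gentler restriction may not give the hypertension of conventional RUPP.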